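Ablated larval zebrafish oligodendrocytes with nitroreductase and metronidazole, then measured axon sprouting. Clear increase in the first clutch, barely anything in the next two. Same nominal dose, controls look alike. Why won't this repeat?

Most likely the ablation itself varied, which similar controls wouldn't reveal. In order, I'd check these:

1. Nitroreductase expression may differ through copy number or silencing, especially with Gal4/UAS. Outcross one good carrier and presort larvae for matched brightness.
2. Effective dose may have drifted. Make metronidazole fresh, typically 10 mM in 0.2% DMSO, dissolve it fully, keep it dark and renew it daily.
3. Timing may differ, and oligodendrocytes regenerate. Match stage, density and the interval to imaging.

Count surviving oligodendrocytes in your existing images, then treat three clutches together, including drug-treated nontransgenic siblings, and score blind. If killing is patchy, try about 2 mM ronidazole or an NTR 2.0 line. If it's equally complete everywhere, the first clutch probably overestimated the effect, so size the next experiment on all three.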